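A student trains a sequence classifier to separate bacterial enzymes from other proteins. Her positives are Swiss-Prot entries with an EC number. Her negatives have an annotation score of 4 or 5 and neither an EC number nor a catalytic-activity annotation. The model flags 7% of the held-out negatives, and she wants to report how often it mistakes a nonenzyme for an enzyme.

**What would "7% of nonenzymes are misclassified" get wrong?**

It assumes every negative is noncatalytic. Scores measure annotation quantity, and perhaps a tenth show catalysis in other fields. That estimate is thinly supported, so she should count her own.

**What should she do first?**

Ignoring predictions, she should grade every negative as enzyme, likely enzyme, supported nonenzyme or uncertain, using names, families, Gene Ontology terms and cautions.

**What should she compare?**

She should compare each grade's flagged fraction. Enrichment in the enzyme grades suggests mislabeling, while flagged supported nonenzymes are probably model errors.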